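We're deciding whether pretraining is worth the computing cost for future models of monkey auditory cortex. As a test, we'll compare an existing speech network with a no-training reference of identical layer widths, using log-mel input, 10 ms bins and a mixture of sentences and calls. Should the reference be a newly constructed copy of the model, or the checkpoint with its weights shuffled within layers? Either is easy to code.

People often worry that the model with more regressors has an advantage, but your layer widths are identical either way.

The real difference is that one option omits a process, while the other tries to undo it afterwards. Undoing can look better matched, because it keeps all the same ingredients. Yet parts that were adjusted to work together may be harmful when recombined at random, leaving a control worse off than if nothing had been done.

Training typically enlarges weights, and shuffling keeps that size while removing the coordination. The probable result is saturated units. Whatever the mechanism, a shuffled network can lose information about the sound that small, full-rank initial matrices would carry through. Pretraining would then seem to buy accuracy that you could have had for free.

Use the newly constructed copy, with default initialization, so that this loss doesn't inflate the return on your computing. Make sure that the constructor loads no pretrained weights or normalization statistics, keep the preprocessing fixed, and average over several seeds. Validate it by running the same regression and lags on the log-mel input itself. Its early layers should do about equally well, and a large deficit should send you looking for saturated or silent units. Base the spending decision on the trained network's margin over this copy, expecting it to be fairly modest with spectrogram input.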